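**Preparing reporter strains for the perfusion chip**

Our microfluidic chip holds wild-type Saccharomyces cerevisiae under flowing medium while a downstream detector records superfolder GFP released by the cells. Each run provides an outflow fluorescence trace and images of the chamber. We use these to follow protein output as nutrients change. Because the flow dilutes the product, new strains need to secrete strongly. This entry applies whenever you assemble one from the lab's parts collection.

Use the Ost1 signal peptide alone to secrete this reporter.

1. **Omit the α-factor pro region, Kex2 site and spacer, and preserve signal peptidase cleavage.** The pro region's main service to this GFP is rescuing posttranslational import into the endoplasmic reticulum (ER). Ost1 imports it cotranslationally. Combining them hastens ER exit but lowers output, with greater diversion to the vacuole by Vps10.
2. **Inspect the chamber images before redesigning.** A glowing cytosol indicates failed import, and GFP within FM 4-64-stained vacuoles indicates diversion. Cells with a bright ER may still secrete well.
3. **Remove Vps10 domain 1 if vacuoles glow and the experiment permits.** This reduces the loss. Check that carboxypeptidase Y remains intracellular.
4. **Validate against the hybrid by blotting cells and medium from single-copy integrants.** Laboratories disagree on rankings, so ours needs checking at your expression level.
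5. **Reconsider whenever the host or cargo changes.** The hybrid serves this GFP well in Pichia pastoris. Other cargoes, even mRuby2, need Ost1 alone, the hybrid and the complete α-factor leader compared for amount and processing.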